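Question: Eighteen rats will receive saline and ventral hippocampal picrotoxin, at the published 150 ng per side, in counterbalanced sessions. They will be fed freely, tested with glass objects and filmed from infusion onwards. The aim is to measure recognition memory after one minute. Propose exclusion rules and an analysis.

Model answer: The treatment acts during learning as well as recall, and its tolerability is assumed. Whenever an intervention also disturbs performance, the final score mixes that disturbance with the ability under study. Removing the worst cases leaves the milder ones, so here poorly sampling rats could remain and exaggerate memory loss.

Even unstressed, most rats can show seizure-related signs at this dose or at 100 ng, and sampling can fall. These are leading candidate explanations for a deficit. Laboratories report mixed results, so score every recording for shakes, twitching and convulsions.

Exclude, by prior rule, convulsive seizures and exploration below five seconds in either phase, but report signs for all eighteen. Compare sample exploration, line crossings and discrimination indices between treatments, and ask whether the deficit tracks the signs. Do not dismiss hippocampal involvement because the delay is short, as dorsal inactivation can impair one-minute recognition. Unless the deficit persists without signs or reduced sampling, report "impaired novelty preference" and name both confounds.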